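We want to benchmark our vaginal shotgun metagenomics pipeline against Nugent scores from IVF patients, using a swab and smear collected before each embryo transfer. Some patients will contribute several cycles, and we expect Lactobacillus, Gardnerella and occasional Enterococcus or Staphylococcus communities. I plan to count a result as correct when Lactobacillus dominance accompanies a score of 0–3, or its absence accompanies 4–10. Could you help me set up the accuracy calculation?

That calculation could blame your pipeline for valid profiles. With 16S sequencing in nonpregnant, reproductive-age US women, Enterococcus- and Staphylococcus-dominated communities often score 0–3, despite the intermediate score that missing lactobacilli imply. Shotgun data from IVF patients may or may not behave likewise, so establish the relationship before defining errors.

1. Choose one cycle per patient, and have its slide scored by someone blind to the sequencing.

2. Flag profiles low in Lactobacillus, Gardnerella and BVAB1, which make up community state type IV-C.

3. Separate its subtypes, especially Enterococcus (C2) and Staphylococcus (C4). VALENCIA is one option, once your taxon names match its reference.

4. Tabulate scores of 0–3, 4–6 and 7–10 for each subtype. Do the same for Lactobacillus-dominated profiles and those rich in Gardnerella or BVAB1, to see whether the usual reading holds in your clinic.

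If it does, calculate agreement for those conventional groups. Report the IV-C subtypes alongside, with their counts, and do not mark a C2 or C4 call wrong merely because its smear scores low.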